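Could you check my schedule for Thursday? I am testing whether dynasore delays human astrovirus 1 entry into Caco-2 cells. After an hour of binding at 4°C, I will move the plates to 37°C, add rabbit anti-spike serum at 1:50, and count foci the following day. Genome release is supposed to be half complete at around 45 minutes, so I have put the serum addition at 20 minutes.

A 20-minute result could make dynasore look inactive simply because the controls have hardly any foci. Although uptake precedes genome release, astrovirus half-escape takes longer: roughly two hours with serum and one with a monoclonal. Metapneumovirus can pass halfway within ten minutes, so no interval is universal.

First run vehicle alone, adding your serum at 0, 30, 60, 120, 180 and 240 minutes. Confirm that time zero is nearly blank. Divide counts by those without serum, and test dynasore where that fraction crosses 0.5. If you cannot calibrate, start with two hours.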